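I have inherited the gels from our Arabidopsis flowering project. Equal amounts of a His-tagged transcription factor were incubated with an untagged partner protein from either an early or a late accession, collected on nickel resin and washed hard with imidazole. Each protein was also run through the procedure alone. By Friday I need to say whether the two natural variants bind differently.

Ordinarily I would divide partner by recovered transcription factor, but binding can keep more tagged protein on the resin, so that ratio could erase part of the difference I am after.

Since input was constant, I will take each partner's signal, subtract what sticks without the factor, and compare the remainders at equal doses. The factor's recovery gets its own plot. I cannot assume this pair shows the effect, so I will check against the factor-only lanes across repeats. Only if recovery ignores the partner will I use it to normalize.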